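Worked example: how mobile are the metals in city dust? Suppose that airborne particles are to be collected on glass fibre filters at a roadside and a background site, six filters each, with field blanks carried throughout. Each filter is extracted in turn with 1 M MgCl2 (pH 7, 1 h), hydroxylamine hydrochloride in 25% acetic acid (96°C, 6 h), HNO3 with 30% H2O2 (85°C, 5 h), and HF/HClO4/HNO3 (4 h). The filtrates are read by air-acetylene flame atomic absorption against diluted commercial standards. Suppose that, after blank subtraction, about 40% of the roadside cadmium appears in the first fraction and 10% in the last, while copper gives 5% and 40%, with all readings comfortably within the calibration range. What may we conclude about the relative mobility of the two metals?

Your magnesium chloride does more than exchange ions: chloride complexes cadmium strongly, while at pH 7 some released copper can readsorb onto dust or glass. Both effects could widen the first-fraction gap. However, readsorbed copper should mostly emerge in the following acidic or oxidising steps, so this would not explain why 40% survives until the final digest.

The filters can contribute metal, especially when HF dissolves them, and concentrated salts can alter flame readings. Field blanks taken through the sequence cover the added metal and background absorption, although not changes in sensitivity. Erasing your eightfold contrast would require a severalfold, metal-specific bias, whereas flame matrix effects are more likely, roughly, tens of percent. Transfer losses or incomplete extraction are similarly unlikely to produce opposite patterns at both ends of the sequence.

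You can reasonably conclude that cadmium in this roadside dust is more readily mobilised than copper, much more of which is held in resistant material. The percentages describe these extractants, so they do not mean that rain would release 40% of the cadmium or that it is eight times as mobile outdoors. Copper in the middle fractions could also be released under acidic, reducing or oxidising conditions.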